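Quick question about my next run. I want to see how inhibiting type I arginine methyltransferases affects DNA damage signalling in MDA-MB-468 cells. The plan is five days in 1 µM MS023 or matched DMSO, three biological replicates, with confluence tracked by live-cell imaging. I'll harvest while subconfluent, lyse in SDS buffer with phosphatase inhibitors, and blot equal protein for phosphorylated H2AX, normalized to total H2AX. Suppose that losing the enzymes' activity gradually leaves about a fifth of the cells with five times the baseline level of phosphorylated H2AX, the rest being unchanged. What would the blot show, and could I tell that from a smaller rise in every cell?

A blot pools all the cells in the lysate, so the ratio of phosphorylated to total H2AX reports a population average. SDS lysis recovers chromatin-bound histones well, and the phosphatase inhibitors preserve the modification, so that average should be a fair one.

With four fifths of the cells at baseline and one fifth at five times baseline, you get 0.8 × 1 + 0.2 × 5 = 1.8. You should see a band about 1.8 times as strong as the DMSO control after normalization, assuming similar H2AX content per cell and detection in the linear range. Three consistent replicates could reasonably resolve that, although it will look modest by eye.

Might the rise just be acute toxicity from the compound? That would require 1 µM MS023 to injure cells independently of its targets, and this is an ordinary working concentration for inhibiting these enzymes. Acute injury would also tend to show as rounding, detachment or stalled confluence in the first day or so, which your imaging would reveal. You're describing a gradual effect of lost enzyme activity, so I wouldn't change the plan or the estimate on that account.

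As for telling the two patterns apart, the blot can't do it. A uniform 1.8-fold rise in every cell gives the same band, because the information about individual cells disappears at lysis.

For that, fix parallel wells on day five and stain for phosphorylated H2AX with a DNA counterstain. Measure intensity per nucleus in a thousand or so cells per replicate, or use flow cytometry, comparing cells of similar DNA content. Your scenario would leave the main population where the DMSO cells sit, with about 20% forming a bright shoulder or second peak. A uniform response would move the whole distribution up by about 1.8-fold.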